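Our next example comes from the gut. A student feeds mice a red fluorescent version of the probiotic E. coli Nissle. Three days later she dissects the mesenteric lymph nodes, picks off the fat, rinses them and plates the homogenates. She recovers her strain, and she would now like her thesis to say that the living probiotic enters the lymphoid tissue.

Her plates cannot settle that. Even after cleaning, bacteria stuck in the capsule and attached vessels may give up to about a thousand colonies. That estimate is tentative, so she must look at her own strain. Alongside culture, she should section untrimmed nodes from other mice, stain B220 and CD3, and image each section from edge to edge. She then tallies intact bacteria in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Her claim needs both growth on the plates and bacteria in those lymphocyte zones.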